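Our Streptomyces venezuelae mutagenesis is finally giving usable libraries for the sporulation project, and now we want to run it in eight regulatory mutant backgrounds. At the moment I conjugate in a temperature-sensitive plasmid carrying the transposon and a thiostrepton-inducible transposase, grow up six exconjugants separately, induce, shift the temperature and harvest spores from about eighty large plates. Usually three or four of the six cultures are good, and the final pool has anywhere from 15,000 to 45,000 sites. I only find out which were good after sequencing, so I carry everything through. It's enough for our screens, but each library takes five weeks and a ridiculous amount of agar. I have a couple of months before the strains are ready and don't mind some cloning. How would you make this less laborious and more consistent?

I'd keep the system and screen cultures before plating. The variability probably comes from early transposition or transposase loss, since the tipA promoter leaks. Freeze each exconjugant with minimal outgrowth, then plate dilutions of small induced and uninduced samples at the restrictive temperature with transposon selection. Take forward the two or three with high induced counts and low background.

Use those titres to plate densely, and compare twenty plates with your usual eighty by sequencing. S. venezuelae also sporulates in liquid MYM with trace elements, which could replace most of the agar if a pilot retains diversity.

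If the screen shows cultures going bad before induction, spend the cloning time adding a theophylline riboswitch to reduce transposase leak. Test it against your current plasmid in wild type first, since tighter control can also cost insertions. Check that each regulatory mutant sporulates, and harvest mycelium from any that don't.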